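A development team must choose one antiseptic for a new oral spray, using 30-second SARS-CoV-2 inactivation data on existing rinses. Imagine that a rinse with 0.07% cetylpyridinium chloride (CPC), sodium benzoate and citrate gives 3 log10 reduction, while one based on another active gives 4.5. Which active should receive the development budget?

These figures rank formulations, and choosing from them could discard the better active. Benzoate suppresses CPC's inactivation of SARS-CoV-2 in vitro, and unformulated 0.07% CPC exceeds 5 log10 in 30 seconds. Assay each candidate by itself at its rinse concentration, under a common pH, soil load and contact time. Then reintroduce suspect excipients singly, starting with benzoate for CPC, to learn what the spray should omit. Keep CPC on the shortlist, and award the budget using the results for the isolated actives.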